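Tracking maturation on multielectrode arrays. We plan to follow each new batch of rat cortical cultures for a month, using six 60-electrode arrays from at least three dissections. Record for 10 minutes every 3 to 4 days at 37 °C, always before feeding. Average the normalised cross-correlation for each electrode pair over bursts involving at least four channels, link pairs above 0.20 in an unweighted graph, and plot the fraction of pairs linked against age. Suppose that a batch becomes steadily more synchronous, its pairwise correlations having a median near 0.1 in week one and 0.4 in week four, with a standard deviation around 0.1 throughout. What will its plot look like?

The fraction linked is simply the share of your correlation distribution lying above 0.20. Treating that distribution as roughly normal, the cutoff sits one standard deviation above the median in week one and two below it in week four.

Could the arbitrary cutoff manufacture the trend? That would be a concern if the spread changed while the centre stayed put, but here the whole distribution moves up by three standard deviations at constant width. Cutoffs of 0.15 or 0.30 would shift the timing and still give a large rise. You would need one near the extremes of the distributions to hide it. The cutoff does compress the late changes, so flattening near the top would not mean that synchrony had stopped increasing.

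Expect a rising, roughly S-shaped curve, from about 16% of pairs linked in week one to about 98% in week four. If the median climbs linearly, you will pass roughly 50% in week two, where the rise is steepest, and 84% in week three. Skew could shift these figures somewhat, but the plot will correctly show the batch becoming more synchronous.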